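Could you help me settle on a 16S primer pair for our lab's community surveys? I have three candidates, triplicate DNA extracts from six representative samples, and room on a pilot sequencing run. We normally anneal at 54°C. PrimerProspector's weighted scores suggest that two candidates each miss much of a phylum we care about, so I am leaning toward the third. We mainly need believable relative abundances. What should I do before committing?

Keep all three for now. A phylum with poor predicted coverage can end up overrepresented, because its share depends on how it amplifies relative to everything else in your sample.

1. Rescore against a current database, putting total mismatch counts beside the weighted scores. There is limited evidence that simple counts agree better with sequencing, and your pilot will let you check.
2. Sequence all eighteen extracts with each pair, using your production protocol at 54°C.
3. Most importantly, measure the flagged phyla, dominant groups and total bacteria by qPCR in those very extracts. Use plasmid standard curves, verify efficiencies and melting curves, and preferably include two total-bacteria assays.
4. Compute read share ÷ (group copies ÷ total copies). Flag departures from one in either direction that exceed replicate variation, since one inflated group pushes the others down. Calculate the rank correlation between read and qPCR shares too.
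5. Choose on qPCR agreement, richness at equal depth, reproducibility and few organelle reads.

Because qPCR can also be biased, take any disagreement that would change your choice to a mock community.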